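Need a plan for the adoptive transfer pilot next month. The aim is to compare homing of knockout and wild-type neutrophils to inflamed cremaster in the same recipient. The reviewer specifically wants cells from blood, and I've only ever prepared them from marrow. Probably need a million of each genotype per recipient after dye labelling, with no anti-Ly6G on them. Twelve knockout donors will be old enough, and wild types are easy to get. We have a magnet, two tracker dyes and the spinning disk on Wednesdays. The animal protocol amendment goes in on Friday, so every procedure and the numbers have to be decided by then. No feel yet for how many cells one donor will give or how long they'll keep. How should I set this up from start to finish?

Use pooled terminal bleeds and negative selection, and pilot depleting the donors' platelets. Mouse blood neutrophils often carry platelets, which lowers recovery, and washing removes only free ones. Expect 0.7 to 1 mL per donor, and budget seven or eight untreated donors per million labelled neutrophils, or perhaps three or four depleted ones. Use two knockouts to rehearse, leaving ten for two or three transfers with depletion, or one without. Request 22 matched wild-type donors and five recipients, covering practice and failures.

Give anti-GPIbα (about 2 µg/g intravenously) on Tuesday and confirm platelets fall over 90% using CD41. The gain is uncertain, so first compare yield, CD62L and CD11b against isotype-treated wild types. If it helps without activating cells, deplete donors of both genotypes, never recipients.

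On Wednesday, bleed by cardiac puncture under terminal anaesthesia into EDTA, lyse red cells and use an untouched mouse neutrophil kit validated for blood. Label at about 0.5 to 1 µM for 10 to 15 minutes, wash and mix 1:1, swapping dyes between recipients. Check purity and input ratio on a spare aliquot. Inject within an hour or two, and never store overnight.

Give 500 ng intrascrotal TNF two to three hours before imaging, and inject cells intravenously in 150 µL, just before imaging for adhesion or with the TNF for extravasation. Transferred cells will be sparse, so scan many venules and normalise to input and blood ratios.

Friday's amendment should cover platelet depletion and its bleeding risk, bleeds, injections, anaesthesia, cannulation, cremaster surgery, imaging, blood sampling and terminal tissue collection. Include optional donor mobilisation with AMD3100 (5 mg/kg subcutaneously, an hour beforehand), which raises yield but changes the population, so treat both genotypes. If yields disappoint, try half a million each first, or use marrow for replication and blood for confirmation.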